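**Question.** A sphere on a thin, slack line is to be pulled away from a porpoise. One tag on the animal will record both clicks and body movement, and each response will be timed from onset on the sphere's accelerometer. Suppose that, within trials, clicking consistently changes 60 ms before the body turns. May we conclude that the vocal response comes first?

**Model answer.** The reference time comes from the apparatus, and so could precede anything the animal perceives. Line tightening and sphere rotation excite the sensor but barely affect the echo, and probably go undetected. An absolute latency could thus be about 100 ms too long, and would need timing from the apex of the echogram's V.

For that error to matter, however, the answer must depend on where zero lies. Here two responses in the same trial share a zero, which cancels on subtraction, even if the lead varies between pulls. Accelerometer onset serves perfectly well, and we may conclude that clicking changes about 60 ms before the turn.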